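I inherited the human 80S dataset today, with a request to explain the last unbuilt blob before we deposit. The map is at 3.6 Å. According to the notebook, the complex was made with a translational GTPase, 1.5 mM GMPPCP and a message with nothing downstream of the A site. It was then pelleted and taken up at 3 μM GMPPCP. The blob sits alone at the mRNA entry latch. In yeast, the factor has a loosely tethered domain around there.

Nearly anyone would start by overlaying the yeast model and calling this the tip of that domain. I am tempted too, but an overlay only shows what can be nearby in another species. Our latch has no message in it, so its stacking surfaces and basic residues were sitting free in 1.5 mM GMPPCP. That makes the analog my first suspect.

I need a list of everything the sample met, each at its highest concentration. The 3 μM is only what was in the fresh buffer. Really I have C ≈ C_buffer + f × C_assembly, and if old liquid made up 2% of the final volume, that is 33 μM. I could put a Kd into C/(C + Kd), but I would be guessing the affinity and assuming equilibrium, so it would exclude nothing.

Then I will trace where the message ends to confirm the vacancy, and compare the blob with an rRNA nucleotide at the same contour. I am distinguishing about 0.5 kDa from something like 8 kDa with visible secondary structure. If it is large or runs into a chain, I will switch to protein or RNA.

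If it is small and separate, GMPPCP goes in first, even with another copy in the GTPase. I want a flat base stacked on something, and phosphates near basic residues or magnesium. Other additives and ions get their turn afterward, each refined in one half-map and checked in the other.

I should also align the tethered domain itself, since a conserved core says little about it. Related maps, filtered alike, should lack the blob when the channel is filled or the analog was never added. There is little evidence on how often this happens, so I will ask for grids with GMPPCP omitted or substituted.

If the fit stands, I will write, "The density is consistent with GMPPCP and probably results from reconstitution at 1.5 mM." I will offer no mechanism. If it stays doubtful, I will leave it empty.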